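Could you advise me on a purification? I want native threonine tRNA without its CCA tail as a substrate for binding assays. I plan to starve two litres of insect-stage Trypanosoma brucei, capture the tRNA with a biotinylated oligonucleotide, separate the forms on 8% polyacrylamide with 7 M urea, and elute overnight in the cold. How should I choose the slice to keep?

Everything downstream will rest on where you cut, and the two molecules you are choosing between are highly structured and almost the same size. Such pairs need not separate in order of length, since whatever structure survives in the gel can also affect their speed.

Your pair is a known example, although folding is only a suggested explanation. Anyone who cut the faster band to get the shorter molecule would collect intact tRNA, throw away the wanted material, and measure binding to the wrong substrate.

On your gel, expect tailless threonine tRNA just above the intact form, even though it has three fewer nucleotides. Cut the two bands separately, elute both, and label neither until you have tested its 3′ end. Deacylate a little of each, treat it with CCA-adding enzyme, CTP and ATP, and run it beside an untreated portion on the same kind of gel. The tailless material should move down to the mature position as it gains its tail, while the intact material should stay put. Use the untreated stock of the fraction that moves for your assays.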